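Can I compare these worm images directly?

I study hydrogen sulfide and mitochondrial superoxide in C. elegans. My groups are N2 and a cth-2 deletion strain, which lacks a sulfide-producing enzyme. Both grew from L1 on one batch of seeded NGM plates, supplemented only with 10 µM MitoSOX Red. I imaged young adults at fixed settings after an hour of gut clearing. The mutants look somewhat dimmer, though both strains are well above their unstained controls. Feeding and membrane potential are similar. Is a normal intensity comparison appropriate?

Best answer: Yes, go ahead with the normal comparison.

Dim MitoSOX staining in sulfide experiments can mislead when a donor shares the agar with the dye. Sodium GYY4137, in particular, can quench the probe there, leaving treated worms short of working dye. That situation calls for a compatibility test without worms and a separate staining step.

Your groups differ by genotype, however, and the dye was the only supplement in a common batch of plates. There was no donor in the agar to quench it, so you have no reason to change the staining.

Outline the terminal pharyngeal bulb in each raw image, preferably blind to strain, and record its mean intensity. Subtract the average for unstained worms of the same strain. Then compare the genotypes across independent biological replicates and report the difference with its uncertainty.

Your feeding and membrane potential measurements already address the main uptake concerns. A reproducible decrease is consistent with lower mitochondrial superoxide, and, as with any MitoSOX result, an independent redox readout would strengthen that conclusion.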